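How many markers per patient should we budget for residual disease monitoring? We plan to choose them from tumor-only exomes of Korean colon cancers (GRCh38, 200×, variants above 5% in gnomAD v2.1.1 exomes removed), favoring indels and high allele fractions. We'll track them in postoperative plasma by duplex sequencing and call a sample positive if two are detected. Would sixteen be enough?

Best answer: Background sequencing noise usually dominates this discussion, but duplex reads keep it very low. Before choosing a number, notice that your markers earn their place by escaping a blacklist. A blacklist clears everything its compilers missed, and drawing more items from the cleared pool only offers more chances to pick one.

Here those items are inherited variants, which your preference for high allele fractions favors. Normal cells shed them too, so just two would make a cured patient test positive indefinitely.

Fix selection before budgeting. Your release can lack even very common alleles, and v4.0 may remove about a quarter more coding calls, so never equate unlisted with rare. Normalize and reannotate, preserving missing values, and drop anything above the cutoff in current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or Korean panels. Rare inherited variants will still survive, so test the shortlist in white cells from the same blood draw. Count only markers absent from those cells toward your sixteen.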